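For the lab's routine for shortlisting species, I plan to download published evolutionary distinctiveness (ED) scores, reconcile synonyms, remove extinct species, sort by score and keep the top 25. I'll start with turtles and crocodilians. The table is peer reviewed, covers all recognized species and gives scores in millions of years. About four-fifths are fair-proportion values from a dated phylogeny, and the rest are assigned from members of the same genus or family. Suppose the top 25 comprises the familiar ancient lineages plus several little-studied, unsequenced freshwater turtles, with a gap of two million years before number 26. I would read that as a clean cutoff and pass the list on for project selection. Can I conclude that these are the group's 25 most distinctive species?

Reconciling synonyms and removing extinct species takes care of duplicate and ineligible entries, and complete coverage means that no recognized species is simply missing. The remaining issue is whether all the scores mean the same thing.

Fair proportion divides each branch of a dated tree among its descendants. It identifies distinctive species because their positions and divergence times have been estimated. That holds for four-fifths of this table, and familiar lineages isolated on very long branches should rank securely.

For the other fifth, the score describes relatives. The unsequenced freshwater turtles presumably belong here, and distinctiveness transfers poorly, since having a close relative is exactly what lowers it. For illustration, a species alone on a 60-million-year branch receives all 60 million years. If an unsequenced sister separated from it five million years ago, each should receive 32.5. Copying the score would give both 60, inflating the sequenced species as well. Conversely, an old unsequenced lineage in a large genus could inherit a low score and miss the list.

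The two-million-year gap would help if such errors were much smaller than it, but they could be ten times larger, though tests of assigned scores have given differing results. Several species borrowing from the same relatives could even create the gap by clustering together. Nor does peer review settle this, because assigned values can be adequate for broad summaries without resolving individual ranks. Here they appear to decide several places on a list that will direct projects.

I would therefore not conclude that these are the 25 most distinctive species. The routine should label each score as tree-derived or assigned and pass on two tiers: the leading tree-derived species, extending beyond the present cutoff, and provisional candidates with assigned scores. Before a provisional candidate or its close relative is selected, its rank should be checked under plausible placements and divergence dates.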